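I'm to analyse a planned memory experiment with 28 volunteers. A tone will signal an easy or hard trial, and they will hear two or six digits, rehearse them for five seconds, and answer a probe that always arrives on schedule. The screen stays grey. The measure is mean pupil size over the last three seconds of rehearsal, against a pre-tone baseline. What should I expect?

A difficulty cue and a predictable probe make me wonder whether I'm averaging a sluggish signal before it has had time to move. In cued reaction tasks, effort seems to arrive just ahead of the target, which is probably why mean pupil size can miss preparation that dilation rate picks up.

But that requires the difference in effort to begin late. Here people must hold the digits from the moment they hear them. The loads differ during listening, and another two seconds pass before my window opens. The pupil responds within about a second, so it has ample time.

I expect larger pupils with six digits, the ordinary effect of memory load. I'll subtract the baseline, average the three seconds, and compare loads within participants as planned.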